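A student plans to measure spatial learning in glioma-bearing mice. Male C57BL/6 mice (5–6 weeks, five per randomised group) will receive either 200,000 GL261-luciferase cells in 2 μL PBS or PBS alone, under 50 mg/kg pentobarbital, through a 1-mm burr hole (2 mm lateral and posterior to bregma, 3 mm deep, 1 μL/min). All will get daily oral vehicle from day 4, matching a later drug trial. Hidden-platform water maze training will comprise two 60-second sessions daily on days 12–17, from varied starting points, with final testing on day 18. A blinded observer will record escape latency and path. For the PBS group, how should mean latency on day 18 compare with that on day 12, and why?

The main thing to consider is whether the PBS mice can learn normally after surgery. At those coordinates, the needle will probably cross the cortex and dorsal hippocampus on its way towards the thalamus, and the hippocampus matters for this task. To prevent improvement, though, damage would generally have to be extensive and bilateral. A single needle track and 2 μL delivered slowly leave most of that side, and all of the other, intact. Pentobarbital will have cleared long before day 12, and acute swelling and wound discomfort should largely have settled. Any residual effect is likely to be small, and because both groups have the same surgery and vehicle dosing, it would not by itself produce an apparent tumour deficit.

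Two sessions a day is a fairly light schedule, but twelve over six days is normally enough for C57BL/6 mice, which see and swim well and will be about seven to eight weeks old when training starts. On day 12 they will be new to the task, tending to follow the wall or search widely, and some will use the full 60 seconds. With practice they should learn that the platform offers escape and locate it from room cues, since varied starts make a fixed route unhelpful.

I would expect the PBS group's mean latency to be clearly shorter on day 18 than on day 12, perhaps half as long as a rough guide, with shorter, more direct paths. These mice have no tumour, and their spatial learning should be essentially intact.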